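A plant engineer naturally assumes that a bigger peak at taxadiene's retention time means more of that drug precursor. But boosting the enzyme HMGR in Nicotiana benthamiana leaves raises a native compound with almost the same retention time and the same main ions. The apparent gain can be wholly false.

Cell biologists meet this with an antibody to RUFY1, a protein with long and short forms. Their blot has bands at both sizes, but the lower one remains when RUFY1 is depleted, because it contains something else. Both groups have taken an address for an identity.

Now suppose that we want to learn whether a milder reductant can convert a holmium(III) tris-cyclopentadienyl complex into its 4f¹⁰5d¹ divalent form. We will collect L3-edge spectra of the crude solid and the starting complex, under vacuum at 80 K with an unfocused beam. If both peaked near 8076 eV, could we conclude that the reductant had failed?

Ask yourselves what else lives at that address. Energy is now our retention time or band size, and the two residents are reactant and product. You may remember that reduction lowers a lanthanide's peak by 7–8 eV, but that is for a 4f electron. This 5d electron gives about 0.5 eV. We might abandon a reagent that works.

To decide, take the second derivative. The starting complex has an extra minimum near 8073 eV, and the divalent complex has none. Run a known 1:1 mixture too, keeping calibration, grid and smoothing the same. An undiminished minimum in our solid points to mostly Ho(III), whether unreacted or reoxidized. A weakened one indicates a mixture. If it is gone, while both references show it at similar noise, the starting complex is largely consumed, but other Ho(III) products might lack it too, so confirm the 0.5 eV shift and the divalent complex's UV-visible band before calling the solid predominantly divalent.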